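Dear student,

A sleep researcher would naturally assume that infusing vehicle leaves a narcoleptic mouse much as it was. In fact, brainstem cannulation and infusion can almost eliminate its sudden collapses, possibly because of stress. Against that control, a drug that suppresses collapses would look useless.

Cell biologists make a similar assumption about fresh medium. Yet refeeding Chlamydia-infected cells, for reasons still unproven, partly lowers the histone methylation that a test compound is meant to lower. Each comparator has already travelled some way towards the hoped-for result, which brings me to your project.

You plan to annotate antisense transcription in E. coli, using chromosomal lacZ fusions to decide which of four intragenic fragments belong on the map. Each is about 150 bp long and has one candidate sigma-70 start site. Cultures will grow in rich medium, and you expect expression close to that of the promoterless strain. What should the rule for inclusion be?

Your equivalent of the infused mouse is the promoterless strain, which already makes some enzyme. An insert can reduce that basal output, perhaps by altering read-through or transcript stability. If you demanded an excess over that strain, you could leave real promoters off the map, however many cultures you grew.

In the other two fields, an undisturbed group exposes the trouble. You instead need a control that has undergone the same insertion. Give each fragment a twin whose −10 element is disabled by changing the −7 thymine to adenine, and assay the pair together. Don't share one twin among all four, because the shift may differ in size and direction. Include a fragment when it reproducibly exceeds its twin, and list any background-level fragment still lacking a twin as unresolved.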